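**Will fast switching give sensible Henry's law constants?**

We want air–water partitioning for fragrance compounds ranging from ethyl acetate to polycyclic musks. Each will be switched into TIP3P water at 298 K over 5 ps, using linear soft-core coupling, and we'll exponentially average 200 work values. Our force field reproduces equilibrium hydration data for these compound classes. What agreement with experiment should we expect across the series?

**Best answer**

Most people would question the force field, but yours already matches hydration data for this chemistry. I'd look instead at how much has to move, and how little time it gets.

When a control parameter advances on a fixed schedule and the surroundings must rearrange abruptly to follow, they stay in the old arrangement too long and then give way irreversibly. That wastes work, and a modest sample misses the rare cheap trajectories that would correct the average.

Here water lingers inside the growing solute and is expelled late. Ethyl acetate should suffer least. Expect the musks' hydration free energies to be too positive, so you would overstate their escape into air and might read the size trend as chemistry.

Keep the soft cores, but couple through enveloping distribution sampling (EDS), with a negative smoothness parameter s and a moving energy offset E. Equilibrate each compound decoupled (A) and coupled (B), and measure the mean μ and standard deviation σ of ΔU = U_B − U_A in each state. Then set

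E(λ) = (1−λ)μ_A + λμ_B

s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), starting at α = −10.

Negative s pulls ΔU toward E, so lingering water triggers stronger coupling, the cavity opens earlier, and less work is dissipated. Switch in both directions, include the changing offset in the work, apply the Bennett acceptance ratio, and add E(1) to the A-to-B estimate.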